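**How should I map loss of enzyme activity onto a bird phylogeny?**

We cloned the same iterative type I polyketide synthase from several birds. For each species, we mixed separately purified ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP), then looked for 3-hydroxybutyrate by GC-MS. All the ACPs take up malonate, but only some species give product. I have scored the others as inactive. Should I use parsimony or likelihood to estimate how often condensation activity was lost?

A blank from separated domains can come from an active KS, because an excised ACP may take up malonate and still fail as a condensation partner. Either tree method would count those artifacts as evolutionary losses. Recode your zeros as unknown, then **repeat the panel with *E. coli* holo-ACP next to each species' carrier**. This naturally independent protein can restore product when adjusting linkers, time or substrates cannot. Support comes from only one bird synthase, though its close relatives are the likeliest to benefit.

Start by checking the phosphopantetheine arm, loading of every carrier and priming of every KS by mass spectrometry. A sample without AT distinguishes transfer from self-loading. Where necessary, precharge apo-ACP using Sfp and acetyl-CoA or malonyl-CoA.

Prepare 50 µL reactions in 50 mM phosphate (pH 7.5), 10% glycerol and 1 mM DTT. Add 4 mM NADPH, 50 µM acetyl-CoA, 50 µM malonyl-CoA, 5 µM KR, 5 µM KS-AT and either carrier at 100 µM holo. Allow three hours at room temperature, followed by 20 minutes at 65 °C in 0.35 M KOH. Acidify, take the product into ethyl acetate, dry it and silylate it for GC-MS beside authentic 3-hydroxybutyrate. Trust peaks that are suppressed by cerulenin and by dropping the KS. An active-site cysteine-to-alanine mutant checks for host synthases.

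Score a species as competent if either carrier works. Product with just the bacterial one implicates your ACP construct and removes a supposed loss from the tree.

Keep double negatives as unknown. Check that their KR reduces both acetoacetyl-ACPs, and try an ACP-tethered construct and the complete protein, because the KS fragment itself may be defective.

Then fit your likelihood model, repeating it with unresolved species coded both ways to see whether the answer changes. Call the trait "capable of one condensation", since this assay establishes neither native rates nor final products.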